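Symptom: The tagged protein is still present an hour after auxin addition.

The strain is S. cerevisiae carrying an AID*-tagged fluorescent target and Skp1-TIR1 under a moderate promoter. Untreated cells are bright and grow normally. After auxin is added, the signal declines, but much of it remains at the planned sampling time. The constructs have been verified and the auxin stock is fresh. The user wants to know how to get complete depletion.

Likely cause: The receptor may be working at its normal pace. Although attaching Skp1 helps in fission yeast and ought to aid ligase assembly, it can weaken degradation in budding yeast. Nuclear clearance takes around two hours with the fusion and around 20 minutes with plain rice TIR1. Cytosolic clearance is slower with both.

Remedy: If the target must start near normal abundance, keep the fusion and wait two to three hours. Otherwise, change to plain TIR1 and allow for losing up to about a third of the protein before induction. Keep expression moderate, because a strong promoter increases that loss.

Check: Compare both receptors with a receptor-free strain bearing the same tagged construct. Using background-subtracted fluorescence without auxin, calculate leak = 1 − F(receptor)/F(no receptor). Give all three strains 1 mM NAA in early log phase and track F(t)/F(0). Adopt the least leaky option that is fast enough. The guide times come from limited reporter work, so trust your own curves where they differ.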